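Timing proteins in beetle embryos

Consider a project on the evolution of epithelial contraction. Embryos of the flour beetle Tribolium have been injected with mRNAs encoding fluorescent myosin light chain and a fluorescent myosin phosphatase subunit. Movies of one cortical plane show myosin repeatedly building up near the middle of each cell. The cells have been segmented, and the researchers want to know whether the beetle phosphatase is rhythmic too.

Answer this at two spatial scales. A cell average registers protein entering or leaving the optical section, but movement within the section adds to some pixels what it subtracts from others. In Drosophila follicle cells, this hides the phosphatase's periodic movement toward myosin. Trimming off the cell border helps little, since most of the depleted area remains included.

After aligning each cell by its centroid, average the myosin frames. Draw a small square inside the half-maximum contour of the main medial patch and leave it at that position. Collect both channels from the square and the complete outline, remove bleaching trends, and scale each trace to its mean. Autocorrelation gives the period, and cross-correlation between channels gives the delay.

Rhythmic phosphatase at both scales suggests net recruitment. A rhythm in the square alone suggests redistribution, in which case enlarging the square should weaken it and the surroundings should darken at each peak. Check an inert fluorophore for mechanical artifacts. Beetles need not match flies, so inspect both scales before calling the protein steady.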